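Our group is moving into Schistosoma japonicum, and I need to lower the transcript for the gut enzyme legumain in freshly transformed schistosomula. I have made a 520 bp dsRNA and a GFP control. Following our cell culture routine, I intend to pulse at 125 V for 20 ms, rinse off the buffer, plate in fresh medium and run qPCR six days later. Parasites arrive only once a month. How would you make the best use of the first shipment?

Spend it on testing delivery, because your rinse may remove the dsRNA that would do the work. In newly transformed S. mansoni, long dsRNA acts mainly through continued soaking, probably because the gut starts ingesting it almost at once. After pulsing and washing, expect almost no gut knockdown and about half for tegument genes. Soaking alone usually gives over 75% for both. Findings vary between laboratories and may not carry over to your species.

Set up four treatments, each with a matching GFP control:

1. Soak the worms without a pulse.
2. Pulse them with dsRNA and leave it in the culture.
3. Pulse them with dsRNA and wash immediately.
4. Pulse them first and add dsRNA afterwards.

Use about 400 worms per 1 ml of Basch Medium 169 with 5% serum, with 30 µg/ml dsRNA in all but the washed wells. Measure on day 6 with primers outside the dsRNA region.

The third treatment shows what the pulse achieves alone. If the first matches the second, confirm that with the next shipment and drop electroporation.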